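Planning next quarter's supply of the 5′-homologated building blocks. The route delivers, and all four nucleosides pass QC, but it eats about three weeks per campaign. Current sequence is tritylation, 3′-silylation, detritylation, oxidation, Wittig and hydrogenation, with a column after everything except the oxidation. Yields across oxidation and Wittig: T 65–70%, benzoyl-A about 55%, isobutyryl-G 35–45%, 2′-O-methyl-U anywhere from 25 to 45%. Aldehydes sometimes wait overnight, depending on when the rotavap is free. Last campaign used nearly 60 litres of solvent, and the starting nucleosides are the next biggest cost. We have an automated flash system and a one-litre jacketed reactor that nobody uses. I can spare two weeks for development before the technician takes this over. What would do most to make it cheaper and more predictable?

The biggest gain is to run oxidation and Wittig as one operation. Nucleoside aldehydes hydrate and eliminate on standing, so the overnight waits probably explain much of your scatter. If your ylide is stabilised, try Dess–Martin periodinane (1.3 equivalents) in dichloromethane, then add 1.5–2 equivalents of ylide directly once the alcohol has gone. Moffatt oxidation with EDC in DMSO is a cheaper alternative for larger batches. An unstabilised ylide needs worked-up, dried aldehyde, so book the rotavap and use it immediately.

Next, cut five columns to three or fewer. Carry the crude through tritylation and silylation, washing out pyridine and imidazole, and purify after detritylation. Keep the Wittig column to protect the catalyst, and simply filter after hydrogenation if QC allows. Price the 5′-DMT nucleosides too, since these commodity materials save a step.

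Spend week one testing the combined step on a gram of T, then on G and 2′-O-methyl-U, where you have most to gain. If fresh 2′-O-methyl-U aldehyde still gives much polar material, try benzoylating N3 before detritylation, as the unprotected uracil may react with the aldehyde. This helps in dibromo-olefination but may not carry over to your ylide, so check that it repays the extra step. Use week two for saved flash methods and one full batch run by the technician, with written hold points at the alcohol and alkene.

Then use the reactor to make several campaigns' worth of the 3′-silyl alcohols, which store well. If G remains poor, accept it and budget extra starting material.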